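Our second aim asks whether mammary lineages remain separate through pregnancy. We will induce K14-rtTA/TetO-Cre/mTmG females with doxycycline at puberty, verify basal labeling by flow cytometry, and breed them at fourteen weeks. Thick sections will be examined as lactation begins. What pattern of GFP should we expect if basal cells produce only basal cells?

Reviewer's comment. Predicting no luminal label would assume that uninduced means inactive. Small remainders have large effects when little is required: a nearly dead biotin-synthesis enzyme, made in quantity, can restore bacterial growth because cells need mere traces of the vitamin. Your reporter likewise needs only a passing trace of Cre, so you could reject lineage separation even if it is true.

Be prepared for scattered small luminal clones alongside the basal label. This driver can generate them during pregnancy without doxycycline, probably by promoter leak, even when virgins look strictly basal. Please budget for never-induced mice of identical genotype, stage and parity, and count clones per amount of epithelium. Separate lineages should give similar luminal counts in both groups. Only a surplus in induced mice would raise the possibility of basal origin.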